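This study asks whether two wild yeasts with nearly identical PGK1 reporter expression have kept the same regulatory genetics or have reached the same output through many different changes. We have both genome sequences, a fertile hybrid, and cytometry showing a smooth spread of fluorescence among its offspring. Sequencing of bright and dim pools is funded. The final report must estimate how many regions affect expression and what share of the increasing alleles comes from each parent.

Rationale. Our conclusion depends on the locus count. Sorting progeny from one meiosis would bias it downward, because linked increasing and decreasing alleles offset each other. We could then report conserved regulation precisely where compensating differences are abundant. Additional meioses take priority in the schedule, since repeated sorting chiefly raises the significance of loci that recombination has already revealed.

Population. We will sporulate the hybrid and carry its spores through two further rounds of random mass mating and sporulation. Cultures will stay large, with no selection on expression. We will then collect over a million haploids of a single mating type.

Selection. About 100,000 cells will be taken from each of the upper and lower 5% of size-corrected fluorescence. Each pool will be re-sorted twice in the same direction, after about 20 hours of growth each time. Any delay will be absorbed by omitting these re-sorts. We will sequence both pools and samples taken before and after a fluorescence-independent sort.

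Locus calling. Observed and expected counts in each allele-by-pool table will give G = 2Σ O ln(O/E), signed by the bright-minus-dim frequency difference. After smoothing with a tricube kernel of about 40 kb, we will call maxima and minima separately. We will choose an absolute threshold at which control peaks number at most 10% of experimental peaks. Agreement with an independent replicate must exceed that obtained with permuted positions.

Inference. We will count replicated loci and use their signs to assign each increasing allele to a parent. Many loci in both directions would support extensive divergence beneath similar expression. The count will be reported as a lower bound, because very close pairs will remain hidden.

Limits. Three meioses is not an established optimum, and the gain has been inconsistent between laboratories. We will therefore map a retained first-meiosis sample with matched sorting and depth, and report whether the count, and our conclusion, change with recombination.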